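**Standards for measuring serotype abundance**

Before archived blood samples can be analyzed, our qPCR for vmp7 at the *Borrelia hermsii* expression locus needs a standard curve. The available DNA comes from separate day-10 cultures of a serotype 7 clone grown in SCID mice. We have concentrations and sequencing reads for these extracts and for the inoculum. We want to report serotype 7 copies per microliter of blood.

The usual first move is to convert total DNA directly into target copies. However, switching continues without antibodies, leaving most day-10 cultures mixed. Such standards contain less target than assumed and inflate the results.

1. Check each extract's expression locus against the inoculum's, rejecting those with overlapping peaks or extra bands after complete digestion, since both suggest variants.
2. Obtain replacements from earlier harvests to limit accumulation. Verify day 3 by serial typing, as that timing derives from immunocompetent mice.
3. Build the curve from passing extracts, because every reported count inherits its error.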